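Someone growing adult lung organoids would naturally assume that the strongest differentiation recipe supplies the most gas-exchanging cells. Withdrawing growth signals while adding a kinase inhibitor does give strong markers. For unknown reasons, it can also leave unhealthy clumps that resist separation into live cells.

Likewise, gourd seeds soaked in bacteria that deliver a gene-silencing vector give more silenced seedlings from a thin suspension than from a thick one, possibly because crowding bacteria stress them. In both cases, extra force costs usable product.

**Exercise.**

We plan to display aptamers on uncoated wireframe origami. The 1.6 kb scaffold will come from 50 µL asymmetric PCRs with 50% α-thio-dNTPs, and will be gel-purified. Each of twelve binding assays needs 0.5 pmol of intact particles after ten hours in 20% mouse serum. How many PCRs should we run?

**Solution.** The count depends on a treatment set high with no milder comparison, and such treatments can harm the thing they are meant to improve. Here the thio share corresponds to bacterial density, and PCR yield, like the organoid markers, can look acceptable while the product is unusable. A count based on generous protection would leave the assays short.

Folding fails before synthesis does, possibly through weaker base pairing. It is impaired at 35% and poor at 50%, and extra staples don't visibly help. Survival peaks around 15–20%, at about half, twice the unmodified fraction. Use 160 µM normal and 40 µM α-thio-dNTP for each base, and check folding by microscopy. Recovering 6 pmol intact then takes about 12 pmol of scaffold. At a cautious 0.3 pmol each, run 40 reactions, plus spares for handling losses.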